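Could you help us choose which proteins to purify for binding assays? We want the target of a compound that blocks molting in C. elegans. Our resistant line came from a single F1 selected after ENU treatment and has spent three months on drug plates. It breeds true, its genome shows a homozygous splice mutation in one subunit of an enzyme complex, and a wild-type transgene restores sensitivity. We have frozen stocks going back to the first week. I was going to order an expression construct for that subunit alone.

Before ordering, sequence your earliest unbackcrossed stock and its parent, retaining heterozygous variants even at low fractions. Rescue suggests a recessive loss of function, yet your founder survived as a heterozygote. It may have needed a second recessive mutation in an essential gene, which vanished once the splice allele became homozygous and sufficient. That gene could encode your target.

How often this happens is unknown, so recreate the splice allele and test heterozygotes at the original dose. If they fail, test double heterozygotes with early candidates, and purify any confirmed partner's protein too.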